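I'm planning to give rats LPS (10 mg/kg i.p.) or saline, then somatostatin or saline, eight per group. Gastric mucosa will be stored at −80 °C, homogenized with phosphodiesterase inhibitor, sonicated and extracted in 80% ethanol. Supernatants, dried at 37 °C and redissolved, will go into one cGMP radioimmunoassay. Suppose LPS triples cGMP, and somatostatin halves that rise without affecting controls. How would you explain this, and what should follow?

The likeliest explanation is that LPS induces nitric oxide synthase (iNOS), whose NO activates soluble guanylyl cyclase, and that somatostatin partly restrains this response, bringing cGMP from three times control to about twice control.

LPS is a strong inducer of iNOS over several hours, and somatostatin can dampen inflammatory cytokine release. Unchanged controls fit an action on the induced pathway with basal production spared, although cGMP alone cannot distinguish reduced NO supply from lower cyclase activity or faster breakdown.

Loss of cGMP during drying at 37 °C is an unlikely explanation. The nucleotide is stable at that temperature, the inhibitor and ethanol stop phosphodiesterases, and all groups share the same extraction and assay.

Test the LPS by somatostatin interaction in a two-way ANOVA, then measure mucosal iNOS expression, NOS activity and nitrite plus nitrate. Parallel falls would place the effect at NO production. A selective iNOS inhibitor such as 1400W should remove most of the LPS rise and leave little for somatostatin to suppress. Histology would show whether mucosal protection accompanies the change.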